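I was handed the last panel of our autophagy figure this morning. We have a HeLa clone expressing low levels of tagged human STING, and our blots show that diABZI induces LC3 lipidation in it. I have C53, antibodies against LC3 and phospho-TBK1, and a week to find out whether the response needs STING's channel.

My instinct is to pipette both drugs together. However, that can leave STING stuck before the Golgi, still activating TBK1, so missing lipidation might just mean missing transport. Findings elsewhere conflict, so I'll check that condition under the microscope.

First I'll stain a half-hourly diABZI time course for STING, GM130 and LC3. Then I'll introduce C53 when STING's Golgi fraction peaks, ahead of LC3 puncta, and lyse two hours after stimulation. I'll count lost lipidation as support for the channel only if confocal images show STING reaching and clearing the Golgi.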